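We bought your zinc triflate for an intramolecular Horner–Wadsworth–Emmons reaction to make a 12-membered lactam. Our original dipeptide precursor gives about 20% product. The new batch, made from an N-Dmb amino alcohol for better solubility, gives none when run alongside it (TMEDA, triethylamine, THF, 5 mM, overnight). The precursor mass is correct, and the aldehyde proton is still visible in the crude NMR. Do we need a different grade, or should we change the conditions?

You don't need a different grade, since the original precursor still cyclizes alongside the new one. My best bet is the position of the Dmb group. On the amide beside the aldehyde it can stop this closure altogether, probably by crowding the carbonyl.

The other possibility is that the precursor is an isomer. Hindered amino alcohols can acylate on oxygen, and oxidation can then give an imine with the expected mass, which hydrolyzes to dimethoxybenzaldehyde. Check your existing NMR first: your aldehyde should appear around 9.3 to 9.7 ppm, whereas 2,4-dimethoxybenzaldehyde is near 10.3. If you find the latter, check the coupling product for ester, and if necessary recouple with the alcohol silyl protected.

If the structure is right, I'd use the plain amino alcohol and move Dmb to the nitrogen carrying the phosphonoacetyl group, by reductive amination before acylation. On a lysine ε-nitrogen it can greatly improve closure, probably by helping the chain fold. For another skeleton, test it on a small scale first.

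Meanwhile, try one small reaction on your current batch with lithium chloride and DIPEA (about 10 and 5 equivalents) in dry acetonitrile at 1 to 2 mM, warming to 40 °C if needed. Stronger bases risk epimerizing the aldehyde.

Alternatively, return to the NH precursor and handle solubility with 10 to 20% DMF. Adding freshly prepared aldehyde over several hours should help if oligomers are limiting your 20% yield. You may also be able to rescue the Dmb batch with TFA at the alcohol stage, provided your other protecting groups tolerate it.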